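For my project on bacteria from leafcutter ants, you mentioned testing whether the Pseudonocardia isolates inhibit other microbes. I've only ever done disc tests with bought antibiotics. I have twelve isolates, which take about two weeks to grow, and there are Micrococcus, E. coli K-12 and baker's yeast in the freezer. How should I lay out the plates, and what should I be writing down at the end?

Use a cross-streak test, in which the isolate takes the place of your antibiotic disc. Streak one isolate per plate as a band about 5 mm wide, 2 cm from one edge. ISP2 agar should suit all your organisms. Pour about 25 mL per plate and incubate in loosely closed bags at 28 °C for two weeks so they do not dry out. Three replicates each makes 36 plates, plus three without a producer, aged alongside them.

Revive the test microbes a few days before you need them. Make faintly cloudy suspensions (0.5 McFarland), then swab each evenly at right angles to the band, about 15 mm apart, working inward from the far rim and stopping 1 mm short. Streak the control plates too, and read after one and two days at 28 °C.

Record the isolate, its age and growth, the medium, test microbe, replicate and distance in millimetres from the band's edge to the first growth. Note where any thinning or gaps elsewhere start and end, because test bacteria occasionally grow beside a producer yet are inhibited farther out. Confirm that the controls grew end to end, and write "no inhibition" only when the whole streak matches its control. Photograph everything with a ruler. Report the mean and range, including zeros.

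If an isolate barely grows as a band, try plugs from a dense patch on a fresh lawn, just like discs. Negatives may still inhibit other organisms, particularly Escovopsis, the fungal parasite of the ants' gardens.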